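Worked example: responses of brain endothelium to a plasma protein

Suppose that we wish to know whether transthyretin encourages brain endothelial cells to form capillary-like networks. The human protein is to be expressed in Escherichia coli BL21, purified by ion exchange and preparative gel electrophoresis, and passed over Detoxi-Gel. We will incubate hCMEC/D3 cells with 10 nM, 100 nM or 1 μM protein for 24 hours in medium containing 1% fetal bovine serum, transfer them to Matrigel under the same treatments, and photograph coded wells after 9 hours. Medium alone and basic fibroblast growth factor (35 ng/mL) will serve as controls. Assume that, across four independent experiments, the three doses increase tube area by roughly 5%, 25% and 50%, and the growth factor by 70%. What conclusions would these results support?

Your treated wells receive whatever accompanies the transthyretin, while the medium controls do not. Bacterial endotoxin is the main candidate because it can activate endothelium. It would also rise with the protein dose, so the dose response alone cannot exclude it.

However, the amount is likely to be small after ion exchange, preparative electrophoresis and Detoxi-Gel. At 1 μM tetramer you add about 55 μg/mL protein. Assuming a residue of 0.01 to 0.1 endotoxin units per microgram, that gives roughly 0.05 to 0.5 ng/mL endotoxin, and tenfold less at 100 nM, where area already rises by 25%. Picograms per millilitre are unlikely to produce a third of the growth factor response, especially in low serum. An endotoxin assay on the final stock would check that estimate. Other bacterial proteins should likewise be scarce after two different separations.

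The results would support the conclusion that transthyretin promotes capillary-like network formation by hCMEC/D3 cells in a dose-dependent manner. The effect is marginal at 10 nM, evident at 100 nM and, at 1 μM, about 70% of the increase produced by the growth factor. This is evidence of pro-angiogenic activity in culture, leaving the mechanism and any effect on vessels in the brain open.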